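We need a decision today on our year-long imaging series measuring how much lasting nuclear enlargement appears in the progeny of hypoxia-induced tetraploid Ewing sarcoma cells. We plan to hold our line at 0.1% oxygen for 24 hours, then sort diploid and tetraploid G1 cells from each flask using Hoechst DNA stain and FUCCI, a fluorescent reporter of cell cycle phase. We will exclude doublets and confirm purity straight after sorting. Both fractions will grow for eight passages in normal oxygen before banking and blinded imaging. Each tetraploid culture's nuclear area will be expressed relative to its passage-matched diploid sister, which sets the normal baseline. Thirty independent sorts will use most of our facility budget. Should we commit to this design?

My readout is a ratio, so I need to know what separates its two halves by the time we image them. The sisters share a flask, hypoxia, staining and sorting, which makes handling an unlikely explanation for a difference. FUCCI addresses the confusion between diploid G2 and tetraploid G1, and doublet exclusion deals with stuck pairs. I can set those aside.

But tetraploidy brings other things with it, often slower growth, more death and chromosome loss. Suppose one percent of the viable cells in that fraction are diploid. If they double twenty-four times over eight passages while the tetraploids manage nineteen, they gain thirty-two-fold and become about a quarter of the culture. Those numbers are illustrative, but an excellent sort could clearly yield a badly diluted result. Shrinkage through chromosome loss would be part of the answer we want, whereas overgrowth by contaminants would not. Purity on sorting day excludes neither.

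Does the denominator stay normal? Those cells also endured 0.1% oxygen, and being diploid immediately afterwards does not mean they escaped damage. Severe hypoxia and reoxygenation can cause replication stress and later mitotic failure. Their progeny could therefore become polyploid or develop larger nuclei too. Sharing the exposure does not rescue this, because if both cultures enlarge, the ratio can approach one despite substantial lasting enlargement. The sister tells me the extra effect of starting tetraploid, but nothing here establishes that it is normal.

Both risks push toward underestimation, and thirty sorts would simply repeat the bias. I cannot say either will occur, but I am fairly sure they are too plausible to stake the budget on.

I will not commit to thirty today. I will take three sorts through eight passages, adding identically stained and sorted diploids from parallel normoxic flasks as the normal baseline, and remeasuring DNA content in every arm along the way. The remaining money waits until we see what those cultures have become.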